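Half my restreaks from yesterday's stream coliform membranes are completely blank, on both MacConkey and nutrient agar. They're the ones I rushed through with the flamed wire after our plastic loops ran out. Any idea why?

The wire was almost certainly still too hot and killed the cells. Nutrient agar being blank too rules out MacConkey's selectivity, and the failures match the ones you rushed. Less likely, you missed the colonies or transferred too little with the unfamiliar wire, though that usually leaves at least some growth.

Go back to the original membranes today:

- Flame the wire, let it cool for 15 to 20 seconds, then touch it to an unused patch of sterile agar. If it hisses or melts the surface, wait longer.
- Pick visible growth from an untouched edge of each colony, since the part you touched may be dead.
- Cool the wire again whenever you flame between streak sectors. Alternating two wires saves waiting, and autoclaved toothpicks are good for picking.
- Streak one isolate that grew yesterday alongside as a control, and incubate at 35 to 37 °C for 18 to 24 hours.

If little remains of a colony, put it into nutrient broth overnight and streak onto MacConkey from there. Refrigerate the membranes until you have growth.

If they have already been discarded, give the blank plates another day, but expect to resample. Record the blanks as not tested, because scoring them as failed confirmations would lower your coliform count.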